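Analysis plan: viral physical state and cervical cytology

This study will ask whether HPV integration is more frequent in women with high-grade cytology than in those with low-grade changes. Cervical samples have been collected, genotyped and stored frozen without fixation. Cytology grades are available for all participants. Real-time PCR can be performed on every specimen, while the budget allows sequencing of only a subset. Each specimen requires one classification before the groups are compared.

**Eligibility.** We will include well-preserved DNA containing one genotype. Degraded material cannot support long amplicons, and the approach is unvalidated for multiple infections.

**Coverage.** The principal design requirement is to examine the whole E1–L1 region. Integration reduces a PCR signal only where it interrupts the amplified sequence. Short E1 or E2 targets would therefore misclassify specimens with breaks between those sites or in the late genes. We will use five genotype-specific amplicons of approximately 1–2 kb across E1, E2, E4/E5, L2 and L1, leaving minimal gaps. E6/E7, which is usually retained, will provide a reference of similar length.

**Quantification.** Each target will be measured separately with a hydrolysis probe, prolonged extension and its own standard curve. Efficiencies will be verified beforehand.

**Classification.** The index R will be the minimum of the five tile-to-E6/E7 copy ratios, so that depletion of any one tile counts. Specimens will be classed as integrated below 0.1, mixed from 0.1 to 0.9, and presumed episomal above 0.9. The upper threshold will be lowered before analysis if replicate intact controls, processed like specimens, fall beneath it.

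**Primary comparison.** We will compare the proportion classed as mixed or integrated between cytology groups, reporting the difference and its 95% confidence interval.

**Viral load.** Copies per cell will equal 2 × E6/E7 copies ÷ copies of a single-copy human gene. Negative calls above approximately 40 will be flagged because excess episomes obscure integrants. The comparison will be repeated within the high-load and low-load strata.

**Verification.** A subset from each class will undergo junction sequencing, and breakpoints will be matched to depleted tiles. Because ligation-mediated PCR also misses junctions, discordant specimens will be retested with fresh DNA and a second restriction enzyme.

**Interpretation.** Full-length tandem integrants may be missed, and episomes with deletions may be counted as integrated. No negative call will be taken to exclude a precancerous lesion.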